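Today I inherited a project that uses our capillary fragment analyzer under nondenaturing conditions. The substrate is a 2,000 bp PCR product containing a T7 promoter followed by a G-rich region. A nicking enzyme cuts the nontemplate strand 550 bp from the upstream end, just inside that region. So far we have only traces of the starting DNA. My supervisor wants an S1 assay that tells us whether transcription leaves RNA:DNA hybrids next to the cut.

My instinct is to look for cleavage that RNase H abolishes, but that could make me reject real hybrids. The displaced strand here has a loose end and may fold back on itself. While RNA is present, it protects the template. Once it is digested, the folded flap may fail to return, and S1 can sever the exposed template. I should be ready for RNase H to increase breakage.

1. I will run a DNA folding prediction on the nontemplate sequence after the nick. Stronger folding makes a fork more plausible, although there is no established cutoff.
2. I will confirm nearly complete nicking on a denaturing gel. The product is already linear, and its two arms should resolve easily.
3. I will plan sixteen reactions: nicked or unnicked, transcribed or untranscribed, each with no nuclease, S1, RNase H or both.
4. I will titrate S1 until nicked, untranscribed DNA is barely cut, since S1 can cleave opposite a plain nick.
5. Most importantly, I will add the two enzymes together. Nobody knows how long the gaps last, so any sequential digests will need several delays and a simultaneous reference.
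6. I will clean up the samples and look for a sharp peak at n = 550 bp and a broad one at L − n − h, where L is total length and h is hybrid length. Hybrids of 100–200 nucleotides would put it around 1,250–1,350 bp. Much of the DNA should stay at 2,000 bp.

Both new peaks should be strong only with nicking, transcription and both enzymes. I will verify RNA removal separately by loss of the S9.6 supershift, because leftover structure need not mean failed digestion. Loss of a bisulfite footprint would not prove reannealing. If I can get atomic force microscope time, I will look for surviving forks specific to nicked DNA.

The supporting evidence is qualitative and comes from one region, and hairpins are inferred. My flap might simply reanneal, so these controls have to decide.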